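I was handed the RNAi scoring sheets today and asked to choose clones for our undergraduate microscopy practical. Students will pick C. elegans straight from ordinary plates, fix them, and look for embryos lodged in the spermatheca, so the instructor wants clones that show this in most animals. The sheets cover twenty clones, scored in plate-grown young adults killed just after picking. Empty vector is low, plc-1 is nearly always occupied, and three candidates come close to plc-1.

Do I need movies before rejecting the low scorers? I would if I were ruling out roles in contractility, since a knockdown with a normal count can still fail transit when immobilized, perhaps because crawling helps expel embryos. But the class needs strong trapping in worms taken directly from plates, and these sheets measure exactly that. A defect that appears only in a restrained animal would never show on the students' slides. I will rank by occupancy, send the instructor the top three with both controls, and leave out the rest.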